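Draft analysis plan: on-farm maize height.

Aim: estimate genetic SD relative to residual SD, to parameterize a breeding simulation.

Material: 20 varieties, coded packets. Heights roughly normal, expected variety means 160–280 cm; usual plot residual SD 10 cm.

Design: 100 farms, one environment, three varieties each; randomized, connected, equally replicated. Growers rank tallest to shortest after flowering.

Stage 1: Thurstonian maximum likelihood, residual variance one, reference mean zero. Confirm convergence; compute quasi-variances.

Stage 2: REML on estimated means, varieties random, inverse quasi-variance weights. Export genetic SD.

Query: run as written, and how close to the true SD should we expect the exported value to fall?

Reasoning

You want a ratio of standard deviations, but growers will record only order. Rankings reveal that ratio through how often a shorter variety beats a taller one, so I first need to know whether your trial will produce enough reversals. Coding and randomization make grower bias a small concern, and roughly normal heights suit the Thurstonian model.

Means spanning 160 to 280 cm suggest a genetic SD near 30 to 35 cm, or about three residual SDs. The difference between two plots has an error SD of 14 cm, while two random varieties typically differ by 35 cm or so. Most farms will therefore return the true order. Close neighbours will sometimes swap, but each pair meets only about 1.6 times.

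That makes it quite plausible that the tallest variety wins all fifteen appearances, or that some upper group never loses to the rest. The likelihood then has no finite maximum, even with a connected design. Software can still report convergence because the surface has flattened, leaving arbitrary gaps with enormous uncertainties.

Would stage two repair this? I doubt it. Which varieties would it actually use? The tallest and shortest get extreme estimates, but their enormous quasi-variances give them almost no weight. REML therefore sees mainly the middle of the distribution, with both tails trimmed. Those tails hold much of the variance, so the exported SD will probably be too low, perhaps substantially.

Your convergence check would still pass, and the variety order would look sensible. You would then build the breeding simulation on too little genetic variation and understate the gain from selection.

More farms would supply more reversals, but how many? On the limited experimental evidence available, about 30 per variety suffice when the genetic SD is below twice the residual SD, while more than 100 may be needed above that. You have fifteen at a ratio near three.

I would not run it as written. Keep the layout, measure height in every plot, and estimate both SDs from a mixed model with farm and variety effects. Use the rankings only to report order.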